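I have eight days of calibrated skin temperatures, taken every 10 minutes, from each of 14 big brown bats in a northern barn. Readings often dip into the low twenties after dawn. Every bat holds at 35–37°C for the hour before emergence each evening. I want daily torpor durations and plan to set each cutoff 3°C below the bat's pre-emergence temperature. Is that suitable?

Yes, go ahead. A pre-emergence anchor causes trouble when bats still have cool skin as they leave, because the cutoff drops and torpor goes uncounted. Yours all hold a warm plateau for an hour before departure, so that reference does represent a warm animal. Average each bat's plateau readings, subtract your 3°C, and score bouts of at least two consecutive readings below the result. Sum their minutes for each roost day. State the margin in your methods, since it is a convention for interpreting skin temperature.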